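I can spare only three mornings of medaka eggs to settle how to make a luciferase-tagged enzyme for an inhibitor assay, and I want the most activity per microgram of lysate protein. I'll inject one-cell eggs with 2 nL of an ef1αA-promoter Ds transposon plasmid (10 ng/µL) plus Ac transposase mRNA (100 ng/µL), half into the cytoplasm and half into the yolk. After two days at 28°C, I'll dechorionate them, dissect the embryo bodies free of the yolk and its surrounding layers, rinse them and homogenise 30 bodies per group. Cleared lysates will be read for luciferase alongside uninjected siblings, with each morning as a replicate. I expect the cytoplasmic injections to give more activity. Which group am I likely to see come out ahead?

Each egg gets 20 pg of plasmid, a few million copies, and 200 pg of transposase mRNA. That is ample, so what matters is how much reaches the cells that build the body.

The blastodisc holds something like tens of nanolitres, while the yolk holds several hundred. A cytoplasmic injection puts the dose directly into the dividing cells. Could a yolk injection catch up? In zebrafish, streaming through the yolk carries injected material into the blastomeres. Medaka yolk, however, is one membrane-bounded mass, with cytoplasm moving around its surface. A plasmid would need roughly a day or more to diffuse half a millimetre even in water, and would still face that membrane. Cleavages come about every 40 minutes, so I expect little early delivery.

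Could yolk injections win through expression elsewhere? The yolk syncytial layer can express plasmid strongly, which might matter in whole-egg lysates. But I am removing the yolk and its surrounding layers, then rinsing, so that activity is largely discarded. The same step removes most yolk protein, leaving a similar protein denominator in both groups.

Could the cytoplasmic dose backfire? It may kill or stunt some embryos, but losses mainly cost me eggs, and normalising to protein allows for smaller bodies. Surviving bodies would have to express almost nothing to fall behind. Two days allows well over a day of zygotic transcription, and unintegrated plasmid can contribute, so I am not relying on efficient transposition. Pooling 30 bodies should average out much of the mosaicism, and comparing within mornings handles clutch differences.

I expect the cytoplasmic group to give more activity per microgram, probably by a wide margin, with the yolk group nearer the uninjected background. I'll run the three mornings as planned.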